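What stays behind when you collect your sample? Immune cells rinsed from mouse lungs are used to rank inhaled fibres for inflammation. Long mineral fibres can give modest counts despite severe injury, possibly because congested tissue holds on to its cells.

In protein analysis, keeping only the high-salt fraction from an ion-exchange column favours molecules with charged sugar chains. Fragments of aortic versican that lack them wash off sooner and go uncounted. Both samples overrepresent whatever is easy to retrieve.

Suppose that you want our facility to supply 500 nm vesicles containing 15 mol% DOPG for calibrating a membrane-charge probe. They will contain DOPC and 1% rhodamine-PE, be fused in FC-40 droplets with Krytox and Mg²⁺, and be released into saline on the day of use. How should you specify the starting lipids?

Your vesicles must be retrieved from an emulsion, and ingredients that return poorly will lose their share. The released suspension is your lung rinse or column fraction, with the oil the suspected home of the remainder. Here DOPC and dye return about a third as well as DOPG. Ordering the target ratio would give an overly negative standard with more than twice its labelled DOPG, distorting the calibration.

Request a pilot with internal-standard LC-MS before and after processing. We divide each desired fraction by its relative retention and rescale, which should put starting DOPG near 5.5%. That correction hasn't been validated, so allow for batches at 4%, 6% and 9%, and calibrate against their measured final compositions.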